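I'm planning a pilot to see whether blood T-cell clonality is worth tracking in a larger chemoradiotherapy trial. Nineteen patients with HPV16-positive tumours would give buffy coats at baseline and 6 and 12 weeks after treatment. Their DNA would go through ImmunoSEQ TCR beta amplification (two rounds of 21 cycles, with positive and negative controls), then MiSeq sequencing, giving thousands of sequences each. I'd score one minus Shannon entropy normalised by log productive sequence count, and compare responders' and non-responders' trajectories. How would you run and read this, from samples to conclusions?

Rising clonality would suggest that a few T-cell clones are taking a larger share of the repertoire, and diverging trajectories would support tracking it in the trial. Define response beforehand, use equal DNA inputs, and process each patient's three samples together, mixing responders and non-responders across batches. Check the controls, keep productive rearrangements, and normalise by the log of unique productive sequences. Plot every patient, then compare changes from baseline between groups, with confidence intervals and one prespecified primary timepoint.

Could varying clonotype recovery create those changes by itself? Chemoradiotherapy depletes lymphocytes, so later samples may contain several-fold fewer T cells. As a rough example, suppose ten equal clones make up 20% of the repertoire and everything else is seen once. Sampling 2,000 cells instead of 10,000 moves clonality from about 0.09 to 0.07. Expanding those clones to 40% at the original depth moves it to about 0.22. The normalisation therefore absorbs most of even a fivefold loss, and any drift shared by both groups largely cancels. Downsampling to a common template count is an easy confirmation.

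With thousands of sequences per sample, the straightforward reading holds: substantial changes reflect real shifts in clonal dominance, though they don't identify those clones as HPV-specific. A consistent separation between groups would justify including clonality in the larger trial, and these nineteen patients would give you a rough variance for planning it.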